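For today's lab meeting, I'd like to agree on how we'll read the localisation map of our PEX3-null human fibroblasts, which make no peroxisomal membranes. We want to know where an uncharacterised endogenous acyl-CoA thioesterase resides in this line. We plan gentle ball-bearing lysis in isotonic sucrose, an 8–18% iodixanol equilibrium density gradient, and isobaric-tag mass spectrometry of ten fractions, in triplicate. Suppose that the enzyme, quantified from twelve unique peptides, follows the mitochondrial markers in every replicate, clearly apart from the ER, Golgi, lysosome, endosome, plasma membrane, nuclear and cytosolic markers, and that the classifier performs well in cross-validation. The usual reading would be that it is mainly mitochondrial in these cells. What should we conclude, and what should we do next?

A gradient tells me what a protein travels with, and a classifier can only choose among the compartments it was given. So I should ask whether something missing from the marker list could be travelling with the mitochondria.

Peroxisomes are the obvious candidate. I know that several acyl-CoA thioesterases are peroxisomal, and that peroxisomes can overlap mitochondria on gradients, though results on that overlap differ between labs. In ordinary fibroblasts, that could produce a confident wrong assignment despite good cross-validation. But these cells make no peroxisomal membranes, so there are not even empty ghosts to carry the enzyme. That alternative is gone.

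Might it be a displaced peroxisomal protein? From what I know of such mutants, matrix proteins generally stay in the cytosol or are degraded, while some membrane proteins end up in mitochondria. This enzyme could therefore live elsewhere in normal cells. Yet we are asking where it resides in this line, and a protein rerouted to mitochondria really is there. Restoring PEX3 would answer a different question.

Could lysis have moved it? A soluble enzyme might stick to mitochondria in a low-salt sucrose buffer, but I would expect that to leave a substantial cytosolic share or a spread across other membranes. Gentle lysis and a clean mitochondrial profile give me no reason to suspect it. An aggregate or large complex would have to match that profile by coincidence in all three gradients, which is possible but unlikely.

Could the measurement mislead me? Co-isolated ions can distort isobaric ratios, and related thioesterases can share peptides, but twelve unique peptides make either a poor explanation. Ratio compression would also blur the compartments together, whereas ours are clearly resolved, which shows that ten fractions are enough. The map cannot distinguish matrix from outer surface or exclude a small second pool, but the word "mainly" claims neither.

At the meeting I will propose running the experiment as designed, with nothing added. If the result is as described, we can confidently report that the thioesterase is mainly mitochondrial in these PEX3-null fibroblasts.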